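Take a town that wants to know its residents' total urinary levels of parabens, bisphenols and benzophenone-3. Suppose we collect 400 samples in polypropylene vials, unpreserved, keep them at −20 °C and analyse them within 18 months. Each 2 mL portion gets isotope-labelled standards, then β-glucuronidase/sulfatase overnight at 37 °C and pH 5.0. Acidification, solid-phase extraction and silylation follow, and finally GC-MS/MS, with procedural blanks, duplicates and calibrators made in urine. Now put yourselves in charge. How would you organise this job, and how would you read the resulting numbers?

Enzymatic hydrolysis with isotope dilution was developed for human urine. It relies on the phenols being present mainly as cleavable conjugates in a low-protein liquid, and these samples fit that description. Storage loss should be small at −20 °C over 18 months, and any deconjugation leaves the total unchanged.

Incomplete hydrolysis would escape correction by unconjugated labelled standards, but overnight digestion with both activities should suffice, and a conjugated control can confirm it. Background matters mainly near the detection limit. Procedural and field blanks reveal contamination, while the calibration urine needs to be a low-level pool whose native content is accounted for.

The plan can therefore proceed as described. Recruitment should cover the town's ages, sexes and districts, with collection time and specific gravity or creatinine recorded. Samples should be frozen promptly and run in mixed batches with a common control pool. The results represent free plus conjugated parent compound, best reported as detection frequencies, medians and upper percentiles, with and without dilution adjustment. Because these compounds clear quickly, the 400 samples describe the town's recent exposure well, although one sample says little about an individual's usual exposure or health risk.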